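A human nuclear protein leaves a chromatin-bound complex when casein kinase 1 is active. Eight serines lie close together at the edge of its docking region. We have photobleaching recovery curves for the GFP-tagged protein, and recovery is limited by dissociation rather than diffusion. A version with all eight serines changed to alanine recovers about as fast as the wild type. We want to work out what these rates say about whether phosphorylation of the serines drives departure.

A hasty reading would call phosphorylation dispensable, but equal recovery rates can arise from different routes of release.

Let the wild type leave spontaneously at rate s and through phosphorylation at effective rate p. Photobleaching reports only their sum:

k(wild type) = s + p

Alanines leave a fraction f of the kinase route working. If the serines also help with docking, replacing them multiplies spontaneous release by a factor b:

k(mutant) = bs + fp

The rates are equal whenever b = 1 + (1 − f)p/s. Thus, if the kinase normally accounts for nine tenths of release, a tenfold rise in spontaneous dissociation hides its complete loss.

Retention is clearest when f is small and b stays near one. That calls for removing the main kinase targets while sparing the other serines, which gives the procedure.

1. Choose a core from conservation, mapped sites and the three-residue spacing favoured by casein kinase 1, and change it to alanine. If none stands out, use both halves and an overlapping middle block.
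2. In the same round, make overlapping core pairs, the core plus one neighbour, a mutant of only the non-core serines, and a glutamate version of the core.
3. Measure all of them beside the wild type and the eight-alanine protein at matched expression.
4. Pursue the slowest mutant, whatever its number of substitutions. Its bound fraction should rise, and glutamates should relieve the defect, although mimics can fail.
5. Compare phosphorylation using purified kinase. If the full mutant takes up less phosphate yet leaves faster than a subset mutant, suspect a large b.
6. Test that suspicion by looking for easier salt extraction or continued exchange after kinase depletion.

The algebra shows that masking is possible, not that it is common. Experimental support comes from one protein whose weakened binding was inferred, and truly redundant sites may still require the full mutant.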